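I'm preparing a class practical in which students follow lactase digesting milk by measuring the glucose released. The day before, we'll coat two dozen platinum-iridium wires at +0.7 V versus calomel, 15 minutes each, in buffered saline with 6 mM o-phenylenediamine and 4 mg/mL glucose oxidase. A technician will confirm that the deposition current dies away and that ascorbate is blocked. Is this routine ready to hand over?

Both of your checks concern whether a layer has formed, but the class depends on something being carried into that layer from a thin solution. An insulating deposit can shut off its own growth and exclude small molecules while containing very little working protein. Why a thin solution should trap less is uncertain. It may simply precipitate less polymer around the protein.

Your technician could therefore approve every wire, and the students still see nearly flat traces. With small early rises lost in the noise, they might decide that the lactase was slow to start or inactive.

I'd change the bath before handing it over. The amount of active glucose oxidase entrapped can fall steeply with monomer concentration, even though the enzyme-to-monomer ratio goes up. By 10 mM, sensitivity can be down to about 2% of its value at 300 mM, with ascorbate blocking essentially the same, and you are lower still.

Have the technician use 300 mM monomer, prepared in a fume hood, with 1 mg/mL oxidase. That should work as well as five times more enzyme. Some labs find otherwise about the monomer, so a week ahead, make four wires this way and four your way, and compare them in glucose standards. Use the more responsive recipe, and add a glucose standard to the checks on every class wire.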